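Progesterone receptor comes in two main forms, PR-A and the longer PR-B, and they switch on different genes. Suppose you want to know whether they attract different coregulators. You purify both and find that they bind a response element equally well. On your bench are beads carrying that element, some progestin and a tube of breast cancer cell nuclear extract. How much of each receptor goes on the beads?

Let a coactivator they share, such as SRC-1, tell you. Run the entire pulldown with doubling amounts of each receptor, holding everything else constant, and subtract a receptor-free control. Give each isoform the least protein that brings down nearly its maximum SRC-1, even if the amounts differ several-fold. Why not load plenty of both? Because recovery can turn downward as receptor rises, even when DNA is in excess and you have removed unbound protein. An overloaded strong recruiter then looks feeble. We don't know how common this is, so check your own curves.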